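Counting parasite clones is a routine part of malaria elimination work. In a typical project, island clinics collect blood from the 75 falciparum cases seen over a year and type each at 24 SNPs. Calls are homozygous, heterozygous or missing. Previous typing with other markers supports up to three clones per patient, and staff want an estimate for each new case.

In THE REAL McCOIL's categorical method, set maxCOI to the locally supported maximum, here 3, and keep the starting value M0 within it. Spare headroom is not harmless. At low transmission, caps like 15 or 20 can allow very high estimates for single-clone samples without any heterozygous calls, particularly those with many missing or minor-allele calls. Since this advice rests on simulations, rerun with other caps and starts. Treat jumps in homozygous samples as artifacts, and raise the cap if samples reaching it have heterozygosity supporting more clones.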